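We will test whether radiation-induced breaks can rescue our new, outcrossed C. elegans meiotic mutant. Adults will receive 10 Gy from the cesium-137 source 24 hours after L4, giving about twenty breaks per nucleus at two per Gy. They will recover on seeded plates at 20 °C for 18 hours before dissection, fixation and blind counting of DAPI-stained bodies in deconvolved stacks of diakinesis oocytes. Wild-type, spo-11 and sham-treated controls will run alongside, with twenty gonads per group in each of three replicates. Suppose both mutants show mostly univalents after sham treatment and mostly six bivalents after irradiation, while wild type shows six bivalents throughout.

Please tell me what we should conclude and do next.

The dose is adequate for the rescue described. Twenty breaks spread over six chromosome pairs gives about 3.3 per pair. If they fall randomly, roughly 4 percent of pairs receive none, and about 80 percent of nuclei have at least one on every pair. Worms convert scarce breaks into crossovers efficiently, so mostly six bivalents, with an occasional seven-body oocyte, is what a mutant lacking only breaks should show.

Timing could have produced a false negative, because nuclei already past pachytene cannot use new breaks to make crossovers. Eighteen hours should bring pachytene nuclei to diakinesis, however, and the rescued spo-11 control shows that the scored oocytes were competent. Radiation-induced fusions could also lower the count, but twenty random breaks would hardly turn twelve univalents into exactly six normal-looking bodies again and again. Nor could occasional overlap in blindly scored stacks explain a twofold shift across sixty gonads per group.

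A mutant unable to pair, synapse or complete crossovers should retain its univalents, while one unable to repair breaks should show fragments or clumps. Neither fits. A subtler possibility is that some natural breaks form but are used poorly, for example because SPO-11 is not removed from their ends, a step radiation bypasses. That seems less likely given intact univalents after sham treatment, although body counts cannot exclude it.

The result strongly supports a defect in making enough meiotic breaks, with the downstream crossover machinery largely functional. It does not show whether the gene acts directly with SPO-11 or through chromatin or meiotic timing. The rescue experiment needs no alteration, and the natural next step is to count RAD-51 foci along unirradiated mutant, wild-type and spo-11 gonads, expecting the new mutant to fall well below wild type.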